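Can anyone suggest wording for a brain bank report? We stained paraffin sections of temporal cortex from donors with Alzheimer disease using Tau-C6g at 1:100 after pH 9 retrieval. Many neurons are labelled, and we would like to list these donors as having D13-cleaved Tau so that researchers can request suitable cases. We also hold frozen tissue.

Write "Tau-C6g immunoreactivity, cleavage not established." Under those conditions, the antibody stains even mouse brain lacking its epitope, and Alzheimer staining can survive preadsorption with cleaved Tau.

Run the frozen tissue on a denaturing western beside Caspase-6-digested recombinant human Tau, undigested Tau and Tau-knockout brain. Look for a Tau-sized Tau-C6g band in the donor and digest that the other two lanes lack. List donors without one as inconclusive, since the blot can miss cleaved brain Tau. Validation is limited, so include a deliberately digested brain extract to check detection.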